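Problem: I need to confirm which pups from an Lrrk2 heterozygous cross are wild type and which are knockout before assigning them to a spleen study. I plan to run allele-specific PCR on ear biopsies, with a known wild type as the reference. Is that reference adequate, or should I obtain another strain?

Wild types are adequate here. They fail as a positive reference when spleen cells are stained for flow cytometry with conjugated c41-2, because they hold too little Lrrk2 protein to stand out from knockouts. Your assay reads genomic DNA, so protein abundance has no bearing on it.

Run known wild-type, heterozygous and knockout DNA beside the pups, with a no-template control. Score the products by their expected sizes and repeat any sample that gives no band. Keep your wild-type reference and genotype the litter as planned.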